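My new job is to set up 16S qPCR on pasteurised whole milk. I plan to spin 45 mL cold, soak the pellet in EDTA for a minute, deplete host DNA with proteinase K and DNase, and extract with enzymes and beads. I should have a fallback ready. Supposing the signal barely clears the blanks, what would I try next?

I'd be tempted to spin more milk, but my method already compacts everything that sediments before trying to dissolve the unwanted part. When cleanup has to undo packing, more input may just mean a larger obstacle.

In raw milk, this order produces clotted casein, probably hampering proteinase K, and costs about 1.6–2 cycles. Pasteurised milk retains its casein, so I might mistake a preparation loss for scarce bacteria. That is only a suspicion, since heating alters milk proteins and also leaves damaged cells open to DNase.

My first trial will be EDTA before the spin, which gives three- to fourfold more signal in raw milk. I'll split one batch into replicate 45 mL aliquots. Half will get 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE at the outset, and half the pellet soak, with blanks and template dilutions for both. If early addition gives unclotted pellets and lower Ct values, I'll adopt it for every sample.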